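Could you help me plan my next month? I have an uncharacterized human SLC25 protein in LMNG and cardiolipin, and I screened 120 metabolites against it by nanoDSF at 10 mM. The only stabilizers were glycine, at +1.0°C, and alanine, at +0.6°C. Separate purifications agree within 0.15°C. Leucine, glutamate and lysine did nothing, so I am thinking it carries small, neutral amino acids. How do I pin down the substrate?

I would first find out whether other carriers do the same thing. Glycine and alanine can add roughly 0.5–1°C at 10 mM to carriers that transport neither. Your replicates establish a real shift, but two similar molecules can share a nonspecific effect. If your library missed the substrate, you could get exactly this pattern, negatives included.

1. Obtain several family members with known, unrelated substrates. The ADP/ATP, phosphate, dicarboxylate and oxoglutarate carriers would suit. This is the best use of your month.
2. Put them in your buffer, LMNG and cardiolipin where possible, and check that each gives a clear melting transition.
3. Run every protein, including yours, without additive and with each amino acid at 10 and 50 mM. Repeat with independent preparations to estimate uncertainty.
4. Calculate ΔTm = Tm(with compound) − Tm(without compound), using each protein's own baseline.
5. Compare the proteins at each concentration instead of applying a fixed cutoff. A larger shift at 50 mM settles nothing alone, because nonspecific effects can grow too.
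6. Prioritize a compound if it stabilizes yours while the others stay within error. A shift well above theirs also merits follow-up, as some carriers really do move these amino acids. If all respond similarly, record that no convincing candidate emerged and widen the library.
7. Test surviving candidates for transport in liposomes. Selective stabilization supports only binding, and direct transport results take precedence. If reconstitution fails, seek genetic or metabolomic support.

The evidence for this background effect covers few carriers and does not explain its mechanism, so rely on your comparison proteins for its size in your conditions. Until then, describe both shifts as compatible with nonspecific stabilization, and leave out the proposed preference for small, neutral amino acids.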